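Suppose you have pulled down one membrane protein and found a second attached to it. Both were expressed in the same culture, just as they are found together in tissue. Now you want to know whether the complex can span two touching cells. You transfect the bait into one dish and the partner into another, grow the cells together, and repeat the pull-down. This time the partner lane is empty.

It is tempting to conclude that the proteins associate only within one membrane. But you have assumed that one protein on each side is enough. What if the bait must sit beside one copy of the partner to catch another? You would get that empty lane every time.

The remedy is an additional mixture. Make two versions of the partner that antibodies can tell apart, and call them home and visitor. Express bait and home together, and put visitor alone in the neighbours. Co-culture them, precipitate the bait, and blot for visitor. Home cannot answer your question, since it could come from the bait's own cell.

Run your bait-only cells with visitor cells alongside, at similar expression, and divide visitor signal by recovered bait. Believe it only if it exceeds both empty-vector neighbours and lysates mixed after separate growth, and disappears without bait.

If only the new mixture works, the result supports a complex between cells that needs partner at home. It does not prove direct contact. Evidence for this behaviour is limited, so test it for your own pair.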